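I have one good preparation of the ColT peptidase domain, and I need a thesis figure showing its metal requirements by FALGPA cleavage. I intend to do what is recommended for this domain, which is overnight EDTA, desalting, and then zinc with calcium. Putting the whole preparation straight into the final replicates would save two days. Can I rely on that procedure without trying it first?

EDTA is the right starting choice, but I should spend the two days. The domain regains activity with zinc plus calcium after EDTA and fails to after 1,10-phenanthroline, so the stripping agent can determine my answer. Results also differ from lab to lab. If I committed everything and saw no rescue, I'd have no protein left to learn whether the chelator was responsible.

My small run therefore needs both chelators.

First, I'll put three aliquots at 4 °C overnight, one with 10 mM EDTA, one with 10 mM phenanthroline and one with neither. Whatever solvent carries the phenanthroline goes into the other two as well.

Second, I'll desalt each into 250 mM Tricine, 400 mM NaCl, pH 8.2.

Third, I'll make four portions of each at 0.1 mg/ml and give them no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or the two together, for 30 minutes at 4 °C.

Fourth, I'll follow FALGPA cleavage at 25 °C in buffer containing the same metals at the same concentrations. The unstripped portion with both metals defines 100%.

I shouldn't be alarmed when the stripped protein is still fairly active. After EDTA, I expect little from single metals and up to roughly a fourfold gain from the pair. The gain depends on where my baseline sits, which is another thing I can only learn by measuring.

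Should a sample stay flat with both metals, I'll desalt it once more, titrate zinc and extend the incubation. If it revives, that points to residual chelator or poor reloading. If it doesn't, I'll suspect lasting damage of some kind.

Then I'll commit the rest. If EDTA works, I'll keep it, whether or not phenanthroline does. If only phenanthroline works in my hands, I'll make the figure with that, and I won't count the EDTA failure against metal dependence.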